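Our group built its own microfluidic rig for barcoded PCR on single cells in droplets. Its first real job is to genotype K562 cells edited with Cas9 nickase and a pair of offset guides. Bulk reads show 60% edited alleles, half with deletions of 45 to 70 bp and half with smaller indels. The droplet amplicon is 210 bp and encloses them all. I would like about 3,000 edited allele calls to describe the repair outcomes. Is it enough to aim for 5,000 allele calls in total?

Allow for 10,000 until you know that the rig detects the larger deletions. They reduce your amplicon to 140–165 bp. You might expect such short templates to amplify especially well, yet droplet genotyping can lose deletions over about 40 bp with both priming sites preserved. Products under about 170 bp deserve suspicion.

Count only the smaller indels when forecasting. Bulk editing times the share of edits that are small is 0.60 × 0.50 = 0.30, and 3,000 / 0.30 is 10,000. If your software omits missed alleles instead of calling them reference, the rate would be 0.30 / 0.70, or 43%, but prepare for the worse case.

Extra cells will not repair a skewed outcome spectrum, however. Little is known about how this bias varies between instruments, so first sequence one culture both ways and plot the indel lengths together. If the 45–70 bp class is depleted, check unfiltered reads and rejected cells to locate the loss, and test wider primers whose reads still reach both nicks. If that class is recovered, 5,000 should do.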